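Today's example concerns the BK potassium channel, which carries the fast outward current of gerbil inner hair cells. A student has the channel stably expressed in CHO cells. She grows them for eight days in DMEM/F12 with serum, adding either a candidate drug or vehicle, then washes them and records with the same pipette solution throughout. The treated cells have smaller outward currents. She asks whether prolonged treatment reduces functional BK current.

Most of you would divide current by cell capacitance and compare drug with vehicle. Before agreeing, let us recall when a week in this medium causes trouble. Post-hearing gerbil inner hair cells remain recordable for eight days or more, but millimolar calcium shuts most of their resting transducer channels. Deprived of that depolarisation, they lose BK current by around day 5 and regain immature I_K1, roughly 100 pA by day 8. For those explants, lowering calcium to 40 µM helps preserve BK.

Our student has CHO cells. They have no hair bundle, no hair cell transducer current, and no mature hair cell state to lose. So your first instinct is right, and she should keep her ordinary medium.

She should match passage number and confluence, hold pipette free calcium constant, and compensate series resistance. Then she measures leak-subtracted current at one test voltage, divides by capacitance, and compares groups across independent cultures. A consistently lower density means that treatment reduces functional BK current in this line.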